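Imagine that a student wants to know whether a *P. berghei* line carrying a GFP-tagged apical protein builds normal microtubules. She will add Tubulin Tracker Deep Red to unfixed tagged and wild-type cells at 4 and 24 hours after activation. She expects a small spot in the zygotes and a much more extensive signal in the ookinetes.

**1. What is she likely to see, and why?**

The zygote spot should appear, but ookinetes of both lines will show little or no signal. Their microtubules are present behind a membrane that limits the dye's access, so darkness is no evidence that the tag does harm.

**2. How should she change the preparation?**

She should place the 24-hour cells in 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before applying the dye at 1:2000 for 45 minutes at room temperature. Zygotes need no pretreatment. Because the outcome varies from lab to lab, she should initially run ookinetes with and without this step, using zygotes as the positive control, and omit it if the untreated ones label.

**3. Suppose some treated, tagged ookinetes look normal and others remain dark. What follows?**

Incomplete labeling is expected, including in wild type, and the dark cells may simply have admitted no dye. She should report the proportion labeled in each line, compare their patterns, and blame the tag only for a defect confirmed by fixed-cell immunofluorescence or electron microscopy.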